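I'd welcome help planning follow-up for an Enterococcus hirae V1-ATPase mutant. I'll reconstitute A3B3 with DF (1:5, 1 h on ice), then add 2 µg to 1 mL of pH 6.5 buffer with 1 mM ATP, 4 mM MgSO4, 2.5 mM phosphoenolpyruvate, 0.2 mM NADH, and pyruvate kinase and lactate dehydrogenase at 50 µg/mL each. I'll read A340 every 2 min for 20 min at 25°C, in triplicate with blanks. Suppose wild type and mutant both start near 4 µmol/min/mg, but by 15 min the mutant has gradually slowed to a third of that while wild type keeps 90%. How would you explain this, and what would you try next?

Each ADP released consumes one phosphoenolpyruvate and one NADH, so the first question is whether the reporter runs out. At 4 µmol/min/mg, 2 µg of enzyme uses 8 nmol/min from 200 nmol of NADH. By 15 minutes, wild type has used roughly 115 nmol and the mutant roughly 80. The remainder is ample for lactate dehydrogenase, and wild type stays nearly linear despite consuming more. Depletion therefore cannot explain the slowing. The same comparison clears phosphoenolpyruvate exhaustion and failing coupling enzymes, while phosphate reaches only about 0.1 mM.

The enzyme itself has two plausible fates. Dilution to roughly 5 nM could let weakly bound DF dissociate, leaving much less active A3B3, or the ring itself could come apart. Alternatively, MgADP could remain trapped at a catalytic site, beyond the reach of pyruvate kinase.

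The mutant therefore starts with normal activity but really loses it during the assay, most plausibly because the complex is less stable. The next step is to add a large excess of DF, both initially and after slowing, since rescue would indicate weakened DF binding. Preincubating diluted enzyme for 15 minutes without ATP would distinguish dilution-driven loss from turnover-dependent loss. Native PAGE or gel filtration, with and without ATP, can then check assembly. An intact complex that slows only during turnover would favour ADP inhibition.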